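Finding which pectin an enzyme prefers usually means timing its action on products with different degrees of methylation. Those products also vary in chain length, and shorter chains are often cleaved faster, although this is only a correlation. A fragmented, highly methylated product may therefore suggest a preference that does not exist.

In general, a group can score high or low because of a trait that merely accompanies the one under study. Consider a worked case.

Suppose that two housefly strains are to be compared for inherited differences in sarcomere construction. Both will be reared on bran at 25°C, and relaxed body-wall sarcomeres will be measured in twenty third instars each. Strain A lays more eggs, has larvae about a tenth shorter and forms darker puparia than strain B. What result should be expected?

Like the pectins, the strains differ in size, and any dependence on size will be folded into their means. In Drosophila, sarcomeres can lengthen with growth within an instar. Strain A may thus have shorter sarcomeres even if both strains build muscle identically. Fully proportional scaling would give a 10% gap, though less is likely, because growing fibres also add sarcomeres.

This remains a suspicion in houseflies, and the Drosophila evidence is itself mixed. Test it by plotting sarcomere length against attachment-to-attachment length in one identified, consistently pinned muscle. Set a common fibre-length window from the overlap, rather than borrowing Drosophila's 400–500 µm. Note body shape and crawling too, since Drosophila's Tubby marker shortens sarcomeres and reduced contraction can lengthen them. Then compare per-larva means inside the window, where a gap due solely to size should fade.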